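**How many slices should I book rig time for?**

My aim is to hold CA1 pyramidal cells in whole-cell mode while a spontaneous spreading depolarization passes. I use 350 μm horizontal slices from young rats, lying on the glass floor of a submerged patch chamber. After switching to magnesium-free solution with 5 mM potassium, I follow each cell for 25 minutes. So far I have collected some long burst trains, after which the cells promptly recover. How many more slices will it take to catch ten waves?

**Best answer**

Recordings like yours arise because removing magnesium unblocks NMDA receptors, and submerged rat tissue usually responds with seizure-like events. Expect those in around three quarters of slices over an hour, with little or no spreading depolarization (SD). Young animals and better flow do not change that, so extra sessions are unlikely to deliver ten waves.

1. **Change both species and chamber.** This matters most. Use mouse slices on a support with flow above and below, where about 80% give SD. With flow only on top, expect nearer 20%. If you must patch rat cells, evoke SD with focal potassium. A true interface chamber also works for rats but is poorly suited to visual patching.

2. **Move to CA3 and wait longer.** Run at 32°C and 5–7 mL/min for a full hour, because first events in mice take roughly 35 minutes. SD usually begins in CA3, and only about half the waves reach CA1.

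3. **Add a DC field electrode and transmitted light imaging.** Both events begin with similar bursts. In mice, seizure-like trains exceed 1 Hz, last around 40 seconds, shift the field by about −0.7 mV and brighten all subfields almost together by 2–4%. SD gives about −3 mV and a 13–18% brightening that advances at 3–4 mm/min. Choose cutoffs from your own distributions, and score both events in every slice.

4. **Check any absence.** Run mouse slices with two-sided flow as a positive control for your rat recordings. Zero SDs in n slices still permits a rate up to about 3/n at 95% confidence, or more with clustering by animal.

After switching, allow about 10/0.8, or thirteen slices, plus extras for lost cells. The rates come from a single laboratory, so try a few mice before making the full booking.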